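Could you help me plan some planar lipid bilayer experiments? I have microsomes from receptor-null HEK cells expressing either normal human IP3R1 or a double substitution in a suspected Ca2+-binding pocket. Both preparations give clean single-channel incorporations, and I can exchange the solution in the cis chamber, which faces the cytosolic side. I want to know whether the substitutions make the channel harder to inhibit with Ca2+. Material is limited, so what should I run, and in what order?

The customary choice is 5 mM Na-ATP without Mg2+, to keep channels active. That saturates regulation by free ATP, whose EC50 is around 150 µM, and can make a real inhibition defect invisible. An IP3 titration will not bring the difference back. Spend your material in this order.

1. Put 100 µM Na-ATP and 1 µM IP3 in Mg-free cis solution for both constructs. This ATP choice matters most, and it should cost little peak activity.

2. Prepare 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+ with chelators suited to each range. ATP binds Ca2+ but is a poor buffer at 100 µM, so calculate and measure free Ca2+ separately for each ATP level.

3. Map wild type first. Lower ATP shifts the curve to the right, and 10 µM Ca2+ may still lie on the peak. Extend the series if activity has not fallen, then concentrate independent incorporations of both constructs on the descent.

4. Verify that the mutant stays closed without IP3.

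5. Run 5 mM ATP as a second condition, then confirm any genotype difference at 10 µM IP3.

6. Fit the rising and falling limbs separately with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). Po is open probability, A1 and A2 are the asymptotes, K is the half-maximal concentration and p is the slope. An unchanged rise with higher Po during the fall indicates selectively weakened inhibition.

7. Examine intact cells with matched expression for greater agonist sensitivity, spontaneous Ca2+ puffs or slower puff decay. If cells differ and bilayers do not, revisit the cis solution before rejecting the pocket.

The support for this plan is narrow, covering one site in human type 1 homotetramers, and the reason for the masking is unsettled. Step 5 tests whether it applies to your pocket in bilayers.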